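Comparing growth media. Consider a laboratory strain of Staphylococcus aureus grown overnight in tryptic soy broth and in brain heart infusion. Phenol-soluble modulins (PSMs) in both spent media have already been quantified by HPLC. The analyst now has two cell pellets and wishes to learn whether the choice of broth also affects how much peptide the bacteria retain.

The pellets should be extracted without breaking the cells. Vortex each for 10 minutes in 2% CHAPS or 6 M guanidine hydrochloride, centrifuge, and quantify the supernatant as surface PSM. Although lysis seems more thorough, lysostaphin treatment before CHAPS lowers recovery, possibly through adsorption to released proteins or lipids. A cleared lysate therefore represents neither the total pool nor a basis for calculating intracellular peptide. Because support for this effect is limited, its size should be determined locally by comparing intact and digested halves of one pellet.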